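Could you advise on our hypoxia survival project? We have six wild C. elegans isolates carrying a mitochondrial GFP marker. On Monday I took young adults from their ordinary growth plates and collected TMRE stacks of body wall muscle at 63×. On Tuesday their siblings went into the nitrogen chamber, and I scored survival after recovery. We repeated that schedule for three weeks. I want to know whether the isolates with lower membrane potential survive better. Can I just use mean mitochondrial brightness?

A hasty analysis might see "hypoxia" and "TMRE" together, strip out the bright spots, and end up discarding well-polarized mitochondria. That exclusion is meant for worms imaged after severe oxygen deprivation, when TMRE also stains mitochondrial protein aggregates and can make potential look too high. Your images came from animals taken off ordinary plates, and only their siblings entered the chamber. Hypoxia-induced aggregates cannot be in those stacks, so your usual measurement is appropriate.

Subtract the background measured in matched unstained worms. Segment muscle mitochondria on the GFP channel so that dim ones stay included, and take the mean TMRE intensity within that whole mask in unsaturated, in-focus slices. Calculate one value per worm and normalize it to a reference isolate imaged the same day. Confirm that FCCP collapses the signal.

Then plot each isolate's baseline signal against its survival, showing the weekly repeats. Isolates can differ in dye uptake and many other traits, so treat any association among six of them as a lead to follow up.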